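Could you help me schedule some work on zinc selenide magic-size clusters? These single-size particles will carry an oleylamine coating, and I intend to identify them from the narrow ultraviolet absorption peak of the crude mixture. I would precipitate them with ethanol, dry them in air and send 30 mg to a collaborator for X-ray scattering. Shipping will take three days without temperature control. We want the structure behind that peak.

Build your schedule around four absorption spectra, because the crude one alone won't tell you what reaches the beam.

My concern comes from oleate-capped cadmium sulfide clusters. Their isopropanol and toluene workup sometimes yields ordinary quantum dots, and a temperature change is enough to flip them between two structures. Findings aren't uniform across labs, and whether your selenide does either is an open question. If it does, you could solve the structure of the wrong material.

Take the first spectrum on the crude mixture and the second on dried powder, immediately after redispersing it. Before shipping, hold some powder for three days at the temperatures you expect in transit, add the planned time at the instrument's temperature, and take the third. Ask your collaborator for the fourth after scattering.

Should absorption emerge at longer wavelengths, I'd start by trying rapid vacuum drying or an aprotic precipitant, then retest. Should the peak jump, try temperature-controlled shipping conditions and repeat the hold. Ship once the first three agree, and fit the data if the fourth does too.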